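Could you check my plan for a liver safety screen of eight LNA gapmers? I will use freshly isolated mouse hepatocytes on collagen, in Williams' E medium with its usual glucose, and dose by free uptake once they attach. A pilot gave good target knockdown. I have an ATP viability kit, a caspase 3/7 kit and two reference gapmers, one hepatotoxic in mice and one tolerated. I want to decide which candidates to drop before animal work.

Your usual medium is suitable, and you can go ahead.

Glucose becomes a concern when this screen is run in hepatoma lines such as Huh-7. Those cells make much of their ATP by glycolysis, so they can withstand mitochondrial injury and respond only weakly to a hepatotoxic gapmer. They should be dosed for two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂ for uptake. Your cells are fresh primary hepatocytes, which already rely on oxidative phosphorylation, so there is little reason to change their sugar.

1. Plate the cells evenly, and check that they have attached well before dosing.
2. Give each candidate and both references as a concentration series covering and exceeding the range that produced knockdown. Put replicate oligo-free wells and cell-free blanks on every plate.
3. Read ATP and caspase 3/7 on parallel plates, starting with two and three days of exposure. Keep the time that best distinguishes the references while untreated hepatocytes remain healthy.
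4. Subtract the blank from each reading, then divide by the blank-subtracted mean of the oligo-free wells from the same day.
5. Accept the run only if untreated cells look sound and the toxic reference stands clearly apart from the tolerated one. Set your cutoffs from that pair.
6. Flag candidates whose viability falls or whose caspase signal rises with concentration, and confirm death with propidium iodide. Check knockdown for the apparently harmless ones, so that poor delivery does not pass for safety.
7. Repeat with an independent isolation, and drop the candidates that are reproducibly toxic.

The remaining gapmers still need animal testing. Hepatocyte cultures can miss immune-mediated injury, and caspase activity in a dish does not establish how cells would die in the liver.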